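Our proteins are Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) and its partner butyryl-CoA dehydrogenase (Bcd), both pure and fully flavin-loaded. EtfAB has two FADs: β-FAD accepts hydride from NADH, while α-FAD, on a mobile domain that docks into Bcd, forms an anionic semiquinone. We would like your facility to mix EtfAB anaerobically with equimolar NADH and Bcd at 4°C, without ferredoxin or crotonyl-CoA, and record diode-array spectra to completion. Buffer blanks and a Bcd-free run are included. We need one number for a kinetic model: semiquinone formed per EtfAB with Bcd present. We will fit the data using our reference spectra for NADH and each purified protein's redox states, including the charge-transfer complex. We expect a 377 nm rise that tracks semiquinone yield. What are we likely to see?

Equimolar NADH supplies two electrons per EtfAB. Hydride transfer should reduce β-FAD, followed by one-electron transfer to α-FAD. Without ferredoxin or crotonyl-CoA, the electrons remain among the flavins, with exchange between proteins possible. Bcd can accept some, so the yield need not match the Bcd-free run.

NADH consumption and flavin reduction both lower absorbance near 377 nm and could mask a semiquinone rise. A full-spectrum fit can handle these contributions, as well as the charge-transfer band, because their references are available.

That fit nevertheless assumes that each flavin has the same spectrum in the mixture as in its isolated protein. Docking moves α-FAD into a new environment, which could shift its bands or favour protonation of the radical. The strong 377 nm band belongs to the anionic semiquinone, whereas the neutral form absorbs less there and broadly at about 550–650 nm. Any radical formed on Bcd within the complex could likewise differ from its reference. Neither buffer blanks nor the Bcd-free run tests this. Moreover, the fit could assign neutral radical absorbance to the overlapping charge-transfer band, giving small residuals but too little semiquinone.

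The likely observations are therefore NADH loss, partial bleaching near 450 nm and a clear anionic semiquinone signal without Bcd. With Bcd, the 377 nm rise may be weaker or absent, possibly with added long-wavelength absorbance. A weaker rise could mean either fewer radicals or a different radical spectrum, so it cannot be assumed to track yield.

Run the mixing as proposed, but take the model's number from quantitative EPR of a matched anaerobic endpoint sample against a spin standard. This counts both protonation states and gives total flavin semiquinone per EtfAB, including any on Bcd.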